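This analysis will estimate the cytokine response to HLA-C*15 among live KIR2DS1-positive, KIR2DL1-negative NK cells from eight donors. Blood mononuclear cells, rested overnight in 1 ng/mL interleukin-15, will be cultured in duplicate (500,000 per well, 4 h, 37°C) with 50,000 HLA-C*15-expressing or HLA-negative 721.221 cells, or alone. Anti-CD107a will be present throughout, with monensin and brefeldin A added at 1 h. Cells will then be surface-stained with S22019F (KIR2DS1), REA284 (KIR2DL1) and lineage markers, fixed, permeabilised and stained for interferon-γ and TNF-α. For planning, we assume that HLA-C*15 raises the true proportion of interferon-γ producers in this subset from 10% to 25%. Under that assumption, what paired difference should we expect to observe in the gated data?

A KIR2DS1-positive cell meeting an HLA-C*15 target encounters a C2 ligand, clusters receptors at the contact and begins making cytokine. Transport inhibitors added at one hour retain most of that cytokine. The question is whether the cell remains recognisable as KIR2DS1-positive three hours later.

Ligand could in principle obstruct S22019F. However, KIR2DS1 binds HLA-C weakly, with individual bonds lasting seconds or less, and washing and resuspension separate most cells from their targets. Receptors outside the contact also remain accessible, so persistent masking is unlikely.

Internalisation could dim the staining, particularly while brefeldin A limits replacement, but dimming matters only if responders leave the gate. Losing one fifth of them selectively would reduce 25% to about 21%, and erasing the difference would require losing two thirds. With a distinct positive population and only one target per ten mononuclear cells, losses on that scale are improbable. Comparing subset frequency and staining intensity across the three existing conditions would reveal them.

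The expected paired difference is therefore about 15 percentage points, from roughly 10% with HLA-negative targets to roughly 25% with HLA-C*15 targets, with variation between donors.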